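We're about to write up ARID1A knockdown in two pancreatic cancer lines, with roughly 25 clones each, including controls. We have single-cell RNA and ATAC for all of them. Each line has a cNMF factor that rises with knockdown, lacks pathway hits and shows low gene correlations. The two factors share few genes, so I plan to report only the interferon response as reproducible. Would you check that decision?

That write-up could declare a failed replication when the same response occurred twice. Increased cell-to-cell variability can involve different genes in each line, so compare the factors' behavior.

1. Measure median cell-cell Pearson correlation over each factor's top 20 genes, in the highest 5% of cells using it.

2. Calculate the Spearman correlation between median usage and clone dispersion, meaning median distance to the centroid in 30 PCs. Require 20 cells per clone.

3. Most importantly, calibrate both. Permute genes independently, using 1,500 variable genes plus the factor's top 50, and refit at unchanged rank 30 times. Your factor should show less similarity than null factors and track observed dispersion better. P is (1 + null values at least as extreme)/(1 + null factors).

4. Verify the associations after depth matching and within knockdowns, then ask whether usage rises with ATAC peak entropy across cells.

If both lines pass, report a replicated variability axis whose cells share no state. Not every line shows this. Quality-linked factors are technical, and mixed results remain unresolved.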